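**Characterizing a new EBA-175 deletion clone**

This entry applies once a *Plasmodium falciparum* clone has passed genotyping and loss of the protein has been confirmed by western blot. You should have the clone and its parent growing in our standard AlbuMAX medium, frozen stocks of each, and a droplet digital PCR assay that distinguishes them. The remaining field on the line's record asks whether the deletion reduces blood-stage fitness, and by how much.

Genotype fractions shift because one line leaves more new rings each cycle under the conditions supplied. Those conditions include the supplement, so a ligand deletion that barely registers in AlbuMAX may cost several times more in serum.

1. Split one RPMI base, adding 0.5% AlbuMAX II to half and 10% compatible, non-immune human serum to the rest. Running both in parallel exposes costs that either could hide.
2. Grow each line separately in each medium for two cycles, so that switching effects can subside.
3. Mix synchronized rings 1:1 in replicate wells. Match erythrocytes and handling, and keep lots constant, to isolate the supplement's effect.
4. Sample at mixing and every cycle for seven cycles, because the loser can disappear early.
5. Calibrate the PCR on known mixtures, then regress ln[p/(1−p)] on cycle for quantifiable knockout fractions p. Each well's cost is minus its slope.
6. Record both costs and test the cycle-by-medium interaction, since averaging would conceal a difference.
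7. Repeat with another serum pool, donor and clone. Evidence for this effect is limited, and ligands may differ.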